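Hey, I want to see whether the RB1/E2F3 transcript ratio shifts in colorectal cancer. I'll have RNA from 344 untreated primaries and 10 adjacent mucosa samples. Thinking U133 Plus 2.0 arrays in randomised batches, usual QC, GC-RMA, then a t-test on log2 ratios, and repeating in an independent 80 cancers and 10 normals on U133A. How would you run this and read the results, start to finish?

The first thing I'd weigh is whether the arrays could create a ratio shift. RB1 and E2F3 probes have different affinities, so their signal ratio isn't a molecular ratio, but that offset is essentially shared by tumours and normals and cancels in the comparison. A false shift would need substantial nonlinearity, such as one transcript sitting at background, or processing that tracks tissue type. Both genes should be measurable in colon and your batches are randomised, so modest compression is likelier than an invented difference.

Having only ten normals limits precision. With similar spread in both groups, you have about 80% power for a shift of roughly 0.9 standard deviations. If the log2 ratio has a standard deviation of 0.5, that is about 1.4-fold, which is still useful.

I'd run it as planned. Spread the normals across batches, check RNA integrity and array quality with NUSE, RLE and PCA, then run GC-RMA on tumours and normals together, separately for each cohort. Choose probe sets shared by both platforms beforehand and confirm that they exceed background. Subtract log2 E2F3 from log2 RB1 for each sample and compare groups with Welch's t-test, adding a paired analysis if the mucosa comes from the same patients. Report the mean difference and confidence interval, back-transformed to a fold change, then repeat the identical analysis on U133A.

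A shift of similar size and direction in both cohorts is good evidence that the transcript balance differs between tumour and adjacent mucosa. A negative tumour-minus-normal value means less RB1 relative to E2F3. Plot each gene too, because RB1 is usually retained and often gained with 13q in colorectal cancer, so both may rise while the ratio barely moves. Read the result as bulk-tissue expression, since pRB activity depends largely on phosphorylation.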